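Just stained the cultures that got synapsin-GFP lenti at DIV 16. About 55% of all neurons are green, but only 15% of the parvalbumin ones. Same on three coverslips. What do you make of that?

My best bet is a real bias of the vector against parvalbumin (PV) cells. VSV-G lentivirus with a synapsin promoter can label inhibitory neurons, but it needn't label all subtypes equally. Three coverslips make a staining accident unlikely, though I'd repeat it in a second culture, counting at least 100 PV cells.

There are three explanations worth separating:

1. PV cells may be transduced less efficiently. By DIV 16, many are developing hyaluronan-rich perineuronal nets, which could restrict access for a particle as large as lentivirus. Stain with WFA and see whether the green PV cells are those with weak or absent nets. Then compare infection at DIV 4 to 7, before nets form, with DIV 16 infection with and without matrix digestion. Add freshly dissolved bovine testicular hyaluronidase with the virus at 10 to 30 U/mL final, and leave both on for at least 48 hours. Higher doses can kill neurons. The benefit is uncertain for PV cells and cultures this old, so score labelling after a week and check cell death with propidium iodide. Chondroitinase ABC is an alternative (try 0.1 U/mL overnight beforehand). If digestion narrows the gap between PV cells and other neurons, that would implicate the nets.

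2. They may be transduced but express GFP weakly. Stain with anti-GFP and compare intensities against uninfected cells. If dim PV cells appear, or a ubiquitous promoter such as EF1a closes the gap, change promoter or amplify the signal.

3. Transduction may reduce PV expression or survival, so infected cells drop out of your count. Compare PV cell density with uninfected sister coverslips. If it falls, lower the dose or use a cleaner prep.

I'd start with WFA, anti-GFP and PV staining on a spare coverslip, since that addresses the first two at once. If you simply need more PV cells labelled, infect in the first week, which also avoids the effects of net digestion on their physiology. If it has to be late, and digestion doesn't help or you need intact nets, try the much smaller AAV, using synapsin for all neurons, a Dlx enhancer for interneurons, or the S5E2 enhancer to enrich for PV cells.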